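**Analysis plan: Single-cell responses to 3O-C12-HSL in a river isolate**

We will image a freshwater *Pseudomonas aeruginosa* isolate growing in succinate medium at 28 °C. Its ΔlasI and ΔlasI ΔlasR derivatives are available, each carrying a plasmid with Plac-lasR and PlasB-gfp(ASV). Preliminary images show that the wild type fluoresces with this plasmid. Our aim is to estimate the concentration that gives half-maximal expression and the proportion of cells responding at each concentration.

**Host.** The primary analysis will use ΔlasI cells, because Plac-lasR may contribute no detectable receptor activity. Wild-type fluorescence could depend entirely on chromosomal lasR. Both mutants will receive solvent or 1 µM signal for six hours, and the double mutant will qualify only if it responds.

**Endpoint.** GFP(ASV) can have a half-life of roughly six hours, so early scoring would miss slow responders. We will fit F(t) = A·exp(−kt) + background to induced cells moved into buffer without nutrients or signal. Dose experiments will begin with uninduced exponential cells and last at least six hours, with the endpoint chosen from both low-dose and high-dose traces.

**Concentrations.** Because 1 µM may not saturate, a pilot will cover 1 nM to 10 µM in half-log steps, plus solvent. We will extend it if necessary to confirm a plateau, then add doses around the observed midpoint.

**Outcomes.** Each dose will yield intensity, fraction ON, which saturates earlier, and growth rate, which affects GFP dilution.

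Findings on these points differ among laboratories, so our own checks will determine the final settings.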